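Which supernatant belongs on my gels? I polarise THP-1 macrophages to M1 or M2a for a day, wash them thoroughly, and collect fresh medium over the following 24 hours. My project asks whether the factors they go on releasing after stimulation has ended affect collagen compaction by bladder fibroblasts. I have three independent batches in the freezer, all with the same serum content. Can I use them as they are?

Yes, use them as they are. Washing misleads when you want to compare what the subsets secrete during polarisation, because it removes the early M1 pulse of TNF-α, IL-1β and IL-18. You would then need to measure and reconstruct the first day's secretions.

Your question concerns release after stimulation ends, which is exactly the period you sampled. Restoring the early cytokines would answer a different question. Run your supernatants alongside serum-matched plain medium, compare gel areas, and describe any difference, or lack of one, as applying to the day after withdrawal.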